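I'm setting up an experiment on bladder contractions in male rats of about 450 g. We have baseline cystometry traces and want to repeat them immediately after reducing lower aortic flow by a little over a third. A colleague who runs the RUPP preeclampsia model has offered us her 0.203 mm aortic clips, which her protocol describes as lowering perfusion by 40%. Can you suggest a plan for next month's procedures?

With those clips, you could end up attributing the effects of near occlusion to a moderate restriction. A pregnant rat loses something like 85% of her distal aortic flow when a 0.23 mm clip goes on, and yours are tighter still. Perfusion pressure and tissue flow days later are different quantities from the one you need.

Write down your target as a 35–40% fall in infrarenal aortic flow during the first five minutes. Have clips set to 0.43 mm, with 0.38 and 0.48 mm as alternatives. Support for that starting size is slim, and your large males may need something different, so run pilots before collecting bladder data.

Seat a transit-time probe beyond the clip position and above the iliac bifurcation. Without changing anesthetic depth, collect ten minutes of unclipped flow and five of clipped flow. For each rat, the percentage lost is 100 × (1 − clipped / unclipped). Go a little wider if too much is lost and a little narrower if too little is, since small adjustments can shift flow sharply. Repeat this whenever body size or clip design changes, and check hindlimb function in any rat that recovers.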